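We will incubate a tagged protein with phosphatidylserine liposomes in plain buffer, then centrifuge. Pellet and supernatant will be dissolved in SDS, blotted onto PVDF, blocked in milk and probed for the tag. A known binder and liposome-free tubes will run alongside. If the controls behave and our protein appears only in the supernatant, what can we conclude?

A negative result after a coating step raises the question of covered sites. Concealed tags are one possible reason that some histidine-tagged proteins escape nickel columns. Similarly, pre-blocking can erase lipid overlay signals, perhaps by burying head groups, so overlays benefit from adding blocker and protein together.

That requires blocker to reach the lipid before the protein does. Here binding takes place without any blocker, and centrifugation has settled the outcome before milk appears. Proceed as drafted.

1. Bind and centrifuge in plain buffer.
2. Block the blot before adding antibody, as usual.
3. Report the supposed result as no detectable binding to these liposomes under these conditions.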